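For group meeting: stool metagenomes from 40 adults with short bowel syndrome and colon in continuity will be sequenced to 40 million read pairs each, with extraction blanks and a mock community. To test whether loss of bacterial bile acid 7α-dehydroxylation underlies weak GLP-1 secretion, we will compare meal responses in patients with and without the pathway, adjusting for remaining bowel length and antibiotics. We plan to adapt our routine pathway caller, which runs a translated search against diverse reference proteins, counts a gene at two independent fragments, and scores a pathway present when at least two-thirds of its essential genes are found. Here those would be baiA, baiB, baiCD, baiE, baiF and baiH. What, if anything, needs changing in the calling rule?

The first concern is depth, since 7α-dehydroxylating bacteria are often scarce. An organism with a 4 Mb genome contributing 0.1% of 40 million pairs yields about ten fragments per kilobase, enough to find most of these genes. Detection fades at around 0.01–0.02%, or higher if host DNA is plentiful. Absence therefore means below that limit, but this still allows a useful comparison, and the two-thirds rule tolerates some dropout.

The same arithmetic is more troubling when applied to abundant organisms. A species at 10% yields about a thousand fragments per kilobase, so misassigning just 0.2% of the fragments from one related gene meets the threshold. Such relatives are common: baiA is a short-chain dehydrogenase, baiB a CoA ligase, baiF a CoA transferase, and baiCD and baiH are related flavin oxidoreductases. E. coli alone carries members of all these families, and enterobacteria often expand in short bowel syndrome. Short translated matches to conserved regions may not distinguish them, and diverse references help only if they include those relatives as competitors.

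Would requiring several genes protect against this? Five of the six belong to widespread families, and only four are needed. A sample could pass without any dehydroxylating organism and without baiE, which encodes the dehydratase and is the most diagnostic of the set. Blanks would not reveal this, because the reads really belong to the sample, and the mock would do so only if it contained the relevant relatives without a true carrier. Patients who had lost the pathway could thus be called positive, diluting any GLP-1 difference regardless of covariate adjustment.

Requiring baiE costs some sensitivity. At roughly 500 bases, it should yield five fragments at 0.1% abundance but only one at 0.02%. That loss is preferable to positives that may have no connection to the pathway.

I recommend keeping four of six but making baiE mandatory, and counting fragments only when they match verified Bai proteins better than related proteins with other functions.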